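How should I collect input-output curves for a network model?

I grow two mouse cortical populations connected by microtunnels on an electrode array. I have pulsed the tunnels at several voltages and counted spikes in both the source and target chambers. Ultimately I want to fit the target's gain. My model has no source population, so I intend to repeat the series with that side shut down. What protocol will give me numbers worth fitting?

Best answer: Your fitted gain depends most on how you shut the source down. Use glutamate receptor antagonists, which keep the tunnel axons excitable. Tetrodotoxin, the customary choice, can wipe out most evoked responses even with an opposing flow, probably because some creeps into the tunnels. The target still fires normally on its own, so your model would mistake failed stimulation for low gain.

Take a baseline curve, then put CPP and CNQX into the source at 50 µM apiece. Leave the target's liquid surface about 2 mm above the source's, which gives around 20 Pa. Go by height, since volumes mislead when wells differ. Wait 20 minutes and repeat the curve, counting spikes 10–300 ms after each pulse. Include a sham medium change.

Fit only when source responses are gone, apart from directly evoked spikes, and target responses persist. If the latter fade, suspect escaping antagonist. This has been characterized in just one chip design, so that check matters. Your gain will also include the target's recurrent activity.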